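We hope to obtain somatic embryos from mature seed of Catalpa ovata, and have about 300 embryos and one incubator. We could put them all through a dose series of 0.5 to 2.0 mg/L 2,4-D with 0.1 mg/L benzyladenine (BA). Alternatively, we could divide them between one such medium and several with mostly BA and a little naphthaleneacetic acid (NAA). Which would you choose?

A dose series refines one kind of treatment on the assumption that it is the right kind. If a conventional treatment doesn't suit the organism, every dose can fail, and you learn nothing about what to do instead.

You have grounds to doubt the assumption. In the related C. bungei, mature embryos give only brown, dying callus across your 2,4-D range, whereas 1.5–2.0 mg/L BA with 0.2 mg/L NAA gives green callus on over half the explants. The cause is unknown, so I can only suspect that C. ovata is similar. If it is, the series would use up your seed for nothing.

Divide the embryos. Alongside one 2,4-D medium, try MS with 1.0, 1.5 and 2.0 mg/L BA, each with 0.2 mg/L NAA, in darkness. Score each callus colour at 20 days and check survival after subculture. Above all, keep green, compact callus. In C. bungei it can become embryogenic later, after transfer to DKW medium and then back to MS, both rich in cytokinin, so follow those transfers before naming a winner.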